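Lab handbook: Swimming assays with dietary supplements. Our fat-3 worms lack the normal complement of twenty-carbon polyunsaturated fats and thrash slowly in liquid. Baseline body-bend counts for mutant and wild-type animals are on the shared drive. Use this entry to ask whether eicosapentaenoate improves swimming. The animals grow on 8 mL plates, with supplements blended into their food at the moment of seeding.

Most people first reach for the free acid or its easily dissolved sodium salt. With this feeding route, however, the acid can give a false negative, and the salt becomes the same species in buffer.

1. **Buy methyl eicosapentaenoate.** A methyl ester can rescue where an equal dose of acid does not, possibly through better uptake.
2. Prepare a 100 mM ethanol stock and freeze it under nitrogen to limit oxidation.
3. Begin at 50 µM, then titrate. Multiply the target by the agar volume and divide by the stock concentration, giving 4 µL per plate. Using the lawn volume would badly underdose.
4. Blend it into the bacteria and seed at once. Give controls 4 µL of ethanol to account for solvent effects.
5. Include matching free-acid plates to check whether form matters, since the ester's advantage is an extrapolation for this lipid and behavior.
6. Count bends in animals of the same stage, because age affects swimming.
7. Measure the lipid in washed worms before recording a failure, because poor delivery looks just like inactivity.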